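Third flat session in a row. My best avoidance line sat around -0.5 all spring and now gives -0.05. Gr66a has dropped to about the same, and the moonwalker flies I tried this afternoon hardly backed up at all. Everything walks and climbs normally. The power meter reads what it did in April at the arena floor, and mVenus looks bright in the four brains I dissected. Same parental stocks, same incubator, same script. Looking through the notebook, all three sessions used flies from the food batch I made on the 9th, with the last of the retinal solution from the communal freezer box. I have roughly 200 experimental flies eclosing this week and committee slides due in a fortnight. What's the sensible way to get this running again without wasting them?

The retinal in that food batch is much the likeliest culprit, whether degraded or underdosed. Three different drivers failed together with normal light and expression, and mVenus glows whether or not CsChrimson has retinal. Your 200 flies should be fine, because feeding adults is generally enough.

1. Order fresh all-trans-retinal today, or borrow some that is currently working. Make a 100 mM stock in ethanol and keep your own foil-wrapped, single-use aliquots at -20 °C or below.
2. Make 0.4 mM food, which is 40 µl per 10 ml, adding it once the food has cooled to just pourable.
3. Collect flies as they eclose, holding them on ordinary food if necessary, then give them three days on the new food in darkness.
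4. Test a few moonwalker or Gr66a flies first, alongside siblings left on the batch from the 9th. Recovery on new food alone confirms the cause without spending your experimental flies.
5. Run the rest with their usual controls, which should leave several days for slides.

Set backup crosses today too, although their offspring will only just be ready by the deadline. If recovery is weak, feed for two more days. If there is none, try flies that respond in someone else's rig, and check LED output during an actual protocol.

Exclude the three flat sessions together as a suspect batch with failed positive controls. Your spring data still stand for the committee.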